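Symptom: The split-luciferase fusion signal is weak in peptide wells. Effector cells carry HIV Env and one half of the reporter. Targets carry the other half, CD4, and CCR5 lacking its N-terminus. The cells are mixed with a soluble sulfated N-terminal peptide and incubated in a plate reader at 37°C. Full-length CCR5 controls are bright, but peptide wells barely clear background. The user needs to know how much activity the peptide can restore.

Likely cause: The peptide binds rapidly, but Env then seems to need hours, with peptide bound, to engage the shortened receptor. At 37°C it probably inactivates first, so rescue can read severalfold low.

Remedy: Add 200 μM peptide at mixing, and keep the plate for two hours at the warmest temperature that blocks fusion in peptide wells, usually about 27°C. Then give it two hours at 37°C without washing, and read. Full-length controls need their own arrest temperature, near 18°C. With background-corrected luminescence L in the linear range, percent rescue is 100 × [L(truncated with peptide) − L(truncated alone)] / L(full-length).

If the signal stays low: Check that the injector is not delivering peptide near the end of the hold, which wastes the preceding time. Check that truncated targets were not held at 18°C, where they engage poorly. Compare surface receptor levels, and extend the hold until rescue plateaus.

Confirmation: A saturating gp41 inhibitor added just before warming should leave only background. Support for this schedule is narrow, so run no-hold and late-peptide wells alongside. Report the value as rescue capacity under favorable conditions.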